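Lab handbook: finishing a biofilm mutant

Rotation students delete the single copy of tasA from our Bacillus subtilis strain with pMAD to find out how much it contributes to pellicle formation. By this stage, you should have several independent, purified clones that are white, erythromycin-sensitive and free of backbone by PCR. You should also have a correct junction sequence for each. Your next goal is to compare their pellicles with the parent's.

1. First run PCR with two tasA-specific primers wholly inside the deleted sequence. Construction can leave a copy elsewhere, which your earlier checks would miss and which might restore pellicles. Evidence is scant, but testing is cheap.
2. Include parental DNA to prove the primers work, and water to reveal contamination.
3. Amplify an unrelated locus from each candidate, because poor DNA also gives blanks.
4. Restreak positives and retest fresh DNA, since mixed cultures also give bands. Discard those still positive.
5. Assay only negatives with valid controls, because only they demonstrably lack that segment everywhere.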